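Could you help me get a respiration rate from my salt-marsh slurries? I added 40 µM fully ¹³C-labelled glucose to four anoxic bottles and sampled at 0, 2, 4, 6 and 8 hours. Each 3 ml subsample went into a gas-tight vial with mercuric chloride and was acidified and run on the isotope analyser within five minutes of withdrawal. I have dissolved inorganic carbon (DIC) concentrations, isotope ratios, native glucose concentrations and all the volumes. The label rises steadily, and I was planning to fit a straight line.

A straight line is the right plan. The thing I look for in such experiments is a wait between sampling and measurement. Mercuric chloride does not always stop sediment microbes, and survivors in a stored vial can turn leftover glucose into extra ¹³CO₂. Stored vials therefore need checking against substrate loss in paired frozen aliquots. Yours were measured within five minutes, which is negligible in an eight-hour incubation, so you can use the values as they stand.

1. Calculate excess ¹³C for each sample as [DIC] × (measured ¹³C atom fraction − natural atom fraction).
2. Convert this to an amount per bottle, allowing for CO₂ in the headspace and label removed in earlier samples.
3. Regress that amount against time for each bottle, and look at the residuals for curvature.
4. Divide each slope by the labelled fraction of the glucose pool, which is 40/(40 + native glucose in µM).
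5. Divide by the amount of sediment in the bottle, and report the mean and spread of your four rates as glucose carbon respired per hour.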